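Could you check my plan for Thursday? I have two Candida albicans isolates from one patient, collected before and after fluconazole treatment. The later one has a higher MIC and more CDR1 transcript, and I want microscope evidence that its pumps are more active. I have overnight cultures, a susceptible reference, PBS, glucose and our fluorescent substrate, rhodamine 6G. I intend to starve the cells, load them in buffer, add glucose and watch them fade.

Most people would start by loading starved cells and then feeding them glucose, and here that is the right choice. It becomes unreliable when the substrate is a coumarin-tagged azole, which can leave susceptible cells dark in buffer and needs loading in rich medium. Your substrate is rhodamine 6G, which enters starved cells well, so go ahead.

Wash all three strains and starve them in glucose-free PBS to run down their energy reserves. Load with 10 µM rhodamine for two hours, wash, and take starting images to confirm that every strain is labeled. Split each suspension, adding 2% glucose to one half and an equal volume of PBS to the other. Image fresh fields at regular intervals with fixed settings.

Subtract background from mean cell intensity and express each value as a fraction of its starting signal. The glucose-free half shows how much dye leaks away passively. If the later isolate shows faster glucose-dependent fading across independent cultures, you can report greater energy-dependent efflux, consistent with its CDR1 expression.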